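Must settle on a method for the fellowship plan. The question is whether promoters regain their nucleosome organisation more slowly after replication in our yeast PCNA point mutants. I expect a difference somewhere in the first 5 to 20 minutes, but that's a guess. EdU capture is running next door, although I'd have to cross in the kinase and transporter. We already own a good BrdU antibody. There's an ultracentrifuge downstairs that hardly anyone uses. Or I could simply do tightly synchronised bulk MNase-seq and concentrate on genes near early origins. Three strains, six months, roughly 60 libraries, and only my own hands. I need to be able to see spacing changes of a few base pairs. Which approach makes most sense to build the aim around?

I'd build it around density gradients with MNase-seq, which need no crosses and leave DNA chemistry unchanged. EdU doses that wild type tolerates can activate the checkpoint and impede S phase in cac1Δ. Some PCNA mutations impair CAF-1 recruitment, so yours might be sensitive too, though that's uncertain.

Grow all strains in ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, release from G1 into light medium and isolate heavy-light nucleosomal DNA on CsCl. Budget for isotopes and three-day spins. Enrichment is lower than with EdU, and you'll miss roughly the first five minutes after replication.

Five time points for three strains in triplicate use 45 libraries, leaving 15 for unreplicated fractions and a pilot to check timing and separation. Sequence paired-end, match digestion and compare the same replicated genes, since mutant forks may be slower.

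- EdU reaches younger chromatin and has help next door, so cross or transform in the kinase and transporter now as a backup. First compare S-phase progression and Rad53 phosphorylation with and without label. If unaffected, try a 3 to 5 minute pulse with thymidine chases of 0, 5, 10, 20 and 40 minutes, checking chase efficiency.
- BrdU needs the same strain engineering and checks.
- Bulk MNase-seq gives preliminary data, although unreplicated DNA dilutes small shifts.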